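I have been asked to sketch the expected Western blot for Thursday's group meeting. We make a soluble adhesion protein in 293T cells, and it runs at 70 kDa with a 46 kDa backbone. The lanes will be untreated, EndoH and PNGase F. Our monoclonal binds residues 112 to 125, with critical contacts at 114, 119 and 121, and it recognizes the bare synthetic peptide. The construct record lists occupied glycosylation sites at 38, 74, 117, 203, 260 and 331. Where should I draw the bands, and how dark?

My instinct is to draw the PNGase F band darkest, but site 117 sits between the contacts. PNGase F will turn that asparagine into aspartate, putting a negative charge inside the epitope. Binding to the bare peptide only tells me that the sugar is dispensable. Nor does the contact list clear 117, since a neighboring charge could spoil binding.

I will therefore draw a dashed outline at 46 kDa, labelled "protein present, possibly undetected." The untreated lane gets a solid 70 kDa band. EndoH leaves the asparagine with one sugar, so I expect signal there, smeared downward if our glycans are mixed and barely shifted if they are mostly complex.

I also need a Coomassie gel of the same digests, an enzyme-only lane and a duplicate blot for the tag. If stain and tag show protein where our antibody shows none, recognition has been lost.

The evidence for this effect is narrow, and the charge explanation is unproven. I could test it by comparing binding to peptides with asparagine or aspartate at 117.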